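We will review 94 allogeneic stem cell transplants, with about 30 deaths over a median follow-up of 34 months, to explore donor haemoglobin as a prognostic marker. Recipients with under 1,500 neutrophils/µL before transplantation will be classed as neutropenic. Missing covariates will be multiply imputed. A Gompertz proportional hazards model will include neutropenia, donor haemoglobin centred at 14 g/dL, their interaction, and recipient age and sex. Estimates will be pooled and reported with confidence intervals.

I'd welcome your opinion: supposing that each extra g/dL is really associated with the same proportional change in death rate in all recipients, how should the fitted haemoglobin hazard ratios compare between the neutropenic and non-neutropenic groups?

Donor haemoglobin starts as a blood count, is copied into the record, and is then centred and assigned to a recipient group. Measurement error of similar size in both groups would weaken both slopes about equally. Centring only makes the neutropenia coefficient refer to a donor at 14 g/dL, and splitting neutrophils at 1,500/µL cannot create different slopes when all recipients share one.

Missing values next pass through imputation, where an interaction omitted from the imputation model would be partly lost. Here there is none to lose. Provided imputation includes death status and follow-up information, and missingness is explained by the recorded data, it should not generate an appreciable difference.

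The values then enter the Gompertz model. Transplant mortality often peaks early and then declines, which an exponentially changing hazard only approximates. That misfit can bias coefficients, but both groups share the baseline and each has its own level, so the distortion should be similar for both haemoglobin slopes. A material false interaction would need markedly different hazard shapes or follow-up between groups, together with a strong haemoglobin effect. Nothing given suggests that, and a Cox fit offers a simple check.

Finally, the estimates rest on only 30 deaths. Assuming a haemoglobin standard deviation near 1.3 g/dL and 15 deaths per group, each log hazard ratio has a standard error of roughly 0.2, and their difference roughly 0.3. Unequal groups and missing data would increase this.

The two fitted hazard ratios should therefore agree apart from sampling error, with their ratio centred near 1 and its confidence interval including 1 about 95% of the time. Chance alone could put that ratio anywhere from roughly 0.6 to 1.8, so the estimates may look different or even fall on opposite sides of 1. The comparison should rest on the pooled interaction and its interval, rather than on whether either group alone reaches significance.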